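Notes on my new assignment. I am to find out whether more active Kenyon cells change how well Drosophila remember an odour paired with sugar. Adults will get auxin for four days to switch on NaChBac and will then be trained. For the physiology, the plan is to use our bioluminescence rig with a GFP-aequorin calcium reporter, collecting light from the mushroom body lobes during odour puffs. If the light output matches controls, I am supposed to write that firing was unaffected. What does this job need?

The thing I most need is a spike count on day four. In Kenyon cells, four days of adult-only NaChBac strongly suppresses current-evoked spiking and impairs olfactory learning, while odour-evoked calcium in axons and dendrites looks normal. That is known from fluorescence imaging, but aequorin also reports calcium, which can enter without spikes. Changing the reporter gives me no grounds for reading the lobes as a measure of firing. Nor can I rely on the channel's reputation, which would have me blame poor memory on overactive cells.

So this is my order of work.

1. I will put NaChBac flies and controls lacking the channel on identical auxin food for four days, exactly as for training.
2. I will make whole-cell recordings from Kenyon cell bodies in vivo.
3. Holding near −60 mV, I will give one-second steps from −40 to +100 pA in 10 pA increments.
4. I will count only fast, narrow spikes, checking by eye because they are small. The slow plateaus that NaChBac produces stay out of the count.
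5. I will plot spikes against current and compare the groups over the same steps.

If I cannot get access to a patch rig, I will move to fluorescence imaging of the cell bodies. For each one I will take ΔF/F, the change in fluorescence divided by baseline, and average over several odours and every cell, including those that do not respond. NaChBac lowers this signal even at four days, so it can reveal a deficit. It also contains synaptic input and non-spiking calcium entry, so a normal or higher value would not show normal or higher firing.

I expect fewer spikes, though I should not call the cells silenced, since plateaus remain and adult-induced flies still learn somewhat. I am booking the patch rig for day four, and the sentence about firing will come from those recordings.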